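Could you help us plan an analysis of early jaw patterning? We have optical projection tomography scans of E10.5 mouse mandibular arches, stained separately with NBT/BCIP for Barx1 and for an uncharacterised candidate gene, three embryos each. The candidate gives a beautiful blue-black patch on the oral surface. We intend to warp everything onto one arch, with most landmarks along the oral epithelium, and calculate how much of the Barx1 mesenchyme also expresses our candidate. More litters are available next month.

Use those litters to change how you detect the candidate. Blue-black precipitate blocks autofluorescence, so it may erase the very epithelium you need for landmarks. Do not count on the warp pushing that signal harmlessly outward. Expect it to enter the mesenchyme and inflate your shared volume. This expectation comes from limb buds and the error is unquantified, so the plan includes a check in your own tissue.

1. Examine your anatomy scans for missing epithelium. Keep affected scans for broad domains only, and mark overlap next to the patch as probably false.
2. Detect the candidate with a peroxidase-linked antibody and fluorescent tyramide amplification. Leave glutaraldehyde out of these specimens to hold down background. This is the change that matters most.
3. For Barx1, scan a series of development times and pick one that shows the domain while leaving the autofluorescence complete.
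4. Fix unstained reference embryos of the same stage in 4% paraformaldehyde with 0.2% glutaraldehyde for bright anatomy.
5. Set landmarks on the oral epithelium, where the arch joins the head, and at proportional distances along its axes. Fit a thin-plate spline to the anatomy, inspect the match, and then transform the signal identically.
6. Map about four or more embryos per gene and combine them voxel by voxel. The median is conservative, whereas the mean shows more extent but favours strongly stained specimens. An error they all share survives both.
7. Process a known epithelial marker, such as Fgf8, in the same way as the candidate, and map it against Barx1. Treat candidate overlap of comparable depth as unresolved.
8. Inspect the unwarped scans, and confirm any coexpression by sectioning double-labelled arches. Even fluorescent maps cannot reliably tell epithelium from the mesenchyme touching it, and your candidate could really occupy both.

When reporting, use chromogenic intensity only to describe gradients within an arch. It compresses high expression and should not be used to compare absolute levels between embryos.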